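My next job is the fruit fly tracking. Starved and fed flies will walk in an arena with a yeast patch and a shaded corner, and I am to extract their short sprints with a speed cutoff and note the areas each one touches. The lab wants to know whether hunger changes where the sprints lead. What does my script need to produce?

Sprint frames alone won't show where a fly went next. For rats learning platform avoidance, an added second at each end can erase detectable group differences in zone labels and raise new ones. I don't know whether that carries over to flies, so I'll label the bare sprints, then relabel with 0.5, 1 and 2 s on each side. I'll compare zone shares and hunger effects against the bare version. Agreement wouldn't prove destinations, because long walks could outlast every window. I'll report stable conclusions as stable, and give any that shift window by window.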